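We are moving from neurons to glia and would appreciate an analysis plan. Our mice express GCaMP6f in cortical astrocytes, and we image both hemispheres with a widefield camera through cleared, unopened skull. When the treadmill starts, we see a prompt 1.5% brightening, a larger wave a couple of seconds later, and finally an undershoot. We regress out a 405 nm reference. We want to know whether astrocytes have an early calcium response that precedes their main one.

Every green fluorescence image of cortex is also a measurement of blood, which absorbs both the light going in and the light coming out. This holds whichever cells carry the sensor. Through cleared skull, the start of running can brighten calcium-insensitive GFP quickly and then dim it slowly. Such effects can reach a few percent, enough to account for your early component and your undershoot. Violet light differs in absorption and penetration, so your regression may leave them in place.

1. Prepare mice expressing only GFP in astrocytes, using the same targeting, skull clearing, illumination and treadmill protocol. This matters most, because it shows what your experiment reports without calcium sensing.

2. For both groups, calculate ΔF/F = (F − F0)/F0, with F0 the stationary baseline, and perform the same 405 nm regression.

3. Align to movement onset, select trials of comparable speed, and average by region. Fix windows for the prompt rise, main wave and undershoot.

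4. Inspect the corrected GFP traces. If they are flat throughout, your regression is reasonable to keep. Otherwise, the residual estimates the contamination. If you retune the correction on these animals, test it on GFP mice withheld from the tuning.

5. Subtract the GFP mean from the GCaMP mean in each window. Obtain intervals by drawing mice with replacement, then trials within them. Unequal brightness and background make this approximate, so require a clear margin.

6. Where feasible, repeat both groups with glass replacing the dorsal skull. That should largely eliminate the fast artifact, though the slow one persists.

7. Confirm any surviving early response with two-photon imaging of individual astrocytes.

The evidence for this artifact comes from a single laboratory, so let your own controls establish its size. Until then, describe the first component as early fluorescence of undetermined origin.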